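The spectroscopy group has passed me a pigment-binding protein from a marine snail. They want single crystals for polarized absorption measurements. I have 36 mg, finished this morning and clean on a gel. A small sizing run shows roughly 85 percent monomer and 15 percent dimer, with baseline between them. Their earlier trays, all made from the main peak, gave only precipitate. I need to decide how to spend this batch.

Most people would take the big peak again and buy more screens, since there seems to be too little dimer to bother with. But this morning's ratio may be nowhere near equilibrium. A few days in the cold could make dimer the main species. And because the peaks resolve, any exchange is slow enough for me to put two different samples into drops.

First I'll put 15 mg aside at 4 °C, at around 6 mg/mL if it stays soluble, because dilution pushes towards monomer. The rest goes over the column today. I'll collect each peak, leave out the valley, set trays immediately and flash-freeze leftovers in small aliquots.

Each day for at least three days, I'll inject the same volume and concentration of the reserve and divide the dimer area by the sum of both areas. Tomorrow's reading alone could miss most of the rise. Once the value flattens, I'll fractionate the lot. A growing void peak or shrinking total area means stopping early, and a ratio that never moves means waiting gains nothing. Gels with and without reductant will check for clipping and disulfide links.

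The plates must be ready before that final run. I'll concentrate the dimer as soon as it elutes and give it every screen the monomer got, at the same mg/mL and temperature.

I'll also reinject both pools after one and three days. If each regrows the other, I mustn't take that as permission to mix them. It means their composition drifts, and a pool that crystallizes today may fail next week. All later trays would need fresh or promptly frozen fractions, with one thawed aliquot checked on the column.

Every tray gets labelled with species and time since elution, then kept for months. If a hit vanishes, I'll reseparate before adjusting conditions. The precedent is just one protein, so mine may well move at another pace or favour the monomer.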